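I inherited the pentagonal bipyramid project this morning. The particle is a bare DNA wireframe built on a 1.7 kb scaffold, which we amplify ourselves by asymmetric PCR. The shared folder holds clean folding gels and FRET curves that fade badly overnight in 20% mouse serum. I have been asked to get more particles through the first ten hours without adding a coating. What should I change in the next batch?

I should make the scaffold with 20% α-thio-dNTPs and resist going higher. The resulting phosphorothioate linkages slow nucleases, but too many spoil folding. It is already impaired at 35%, and at 50% I could recover plenty of scaffold yet get misfolded particles that degrade readily. Weaker base pairing might explain this, although that is unproven. At 15–20%, I can hope for about half the particles to survive instead of a quarter.

First, I will mix 160 µM normal dNTP with 40 µM α-thio-dNTP for each of the four bases. That fixes the share in the tube, which need not equal the share incorporated.

Next comes asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. I will gel-purify the scaffold and pool reactions, budgeting for roughly half a picomole per 50 µL.

I will then anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. I need microscopy as well as a gel, with unmodified particles alongside. If I see more unfolded scaffold than in that control, I will reduce the substitution, because I cannot count on extra staples to repair it.

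For the serum assay, I need both donor-only and donor–acceptor particles. Their donor intensities, I_D and I_DA, give E = 1 − I_DA/I_D. A final DNase digestion supplies the baseline, and the intact fraction is (E − E_digested)/(E_initial − E_digested). This only tells me about the region near the dyes.

Finally, the optimum is approximate and may shift with geometry, so I will run 0, 10, 15, 20 and 35% in a single serum lot. I will keep whichever folds properly and lasts best, however its PCR band looks. None of this will establish its lifetime in a living mouse.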